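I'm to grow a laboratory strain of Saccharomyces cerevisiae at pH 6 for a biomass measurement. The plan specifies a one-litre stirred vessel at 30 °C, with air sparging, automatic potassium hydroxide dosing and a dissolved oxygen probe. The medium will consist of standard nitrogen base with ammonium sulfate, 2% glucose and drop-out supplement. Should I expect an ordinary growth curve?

Holding a culture's pH makes me think of additives so concentrated that they hinder what they should support. In flasks at pH 7, about 35 mM citrate-phosphate is enough to give yeast a long lag, for unknown reasons. That is why untitrated cultures benefit from very light buffer and 2.5 g/L each of ammonium sulfate and urea, urea alone being liable to slow growth and raise pH.

But that trouble requires a load of added buffer, and this recipe has none. The controller will neutralize acid as the cells produce it, so there is no drift for urea to offset either. I expect an ordinary curve. I'll keep the standard ammonium medium, calibrate the pH probe as usual, set the controller to 6 and inoculate.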